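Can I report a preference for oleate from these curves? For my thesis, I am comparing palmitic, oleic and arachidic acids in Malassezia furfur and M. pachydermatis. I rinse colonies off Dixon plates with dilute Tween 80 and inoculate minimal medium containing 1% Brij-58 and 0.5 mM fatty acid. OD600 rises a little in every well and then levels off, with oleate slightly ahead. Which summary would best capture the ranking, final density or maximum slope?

Neither summary would establish a preference yet. Your inoculum brings lipid from both Dixon agar and Tween, which could account for those small rises. Once starved of lipid, these species show no growth in Brij-58, even with oleate or palmitate at twice your concentration. Its usefulness for S. cerevisiae synthase mutants does not transfer.

The essential repair is to replace Brij with 1% Tergitol NP-40 (Nonidet P-40 is something else). To keep your present dose, use a tenfold dilution of warmed, filtered 5 mM acid in 10% Tergitol. Also harvest in water, and give the cells three days of shaking at 33°C in minimal medium with no lipid or detergent. Roughly three quarters should survive.

On repeating the plate, expect strong, comparable growth on oleate and palmitate, and none with Tergitol alone. M. pachydermatis may grow modestly on arachidate, but use cell-free blanks and a microscope to exclude aggregates. These expectations come from a single strain of each species, so begin by setting up both detergents with and without palmitate for your own isolates.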